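Watch a red peroxide sensor fade in yeast under continuous blue light, and you might say that peroxide is falling. You'd have it backwards. The light raises peroxide, which brightens the sensor, but it also bleaches the sensor, and the bleaching wins.

Now take a cell making an introduced protein, and block its proteasomes with MG132. With disposal stopped, the protein should pile up. After a long, heavy dose it can dwindle instead, because its messenger RNA falls, for reasons unknown. In both cases, the intervention has interfered with our means of watching it.

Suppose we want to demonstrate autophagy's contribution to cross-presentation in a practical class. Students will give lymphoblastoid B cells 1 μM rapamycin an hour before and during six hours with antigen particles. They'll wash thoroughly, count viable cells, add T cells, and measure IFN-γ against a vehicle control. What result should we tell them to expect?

Again the signal depends on machinery that our intervention can touch. Rapamycin is the blue light or the MG132. The coculture's ability to make IFN-γ is the unbleached sensor or the supply of RNA. Reduce that ability, and students could conclude that autophagy obstructs processing.

Analogy won't give us the direction, but the modest evidence in these cells does: expect a decrease. It occurs despite washing, with no evident loss of viability, uptake or surface MHC-I, and even with peptide that needs no processing. Perhaps the cells stimulate poorly, or perhaps drug travels with them.

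So give every bench a minimal-peptide arm, with and without drug, titrated to match the particles below saturation. Have them divide drug by vehicle for each antigen, and measure labelled-particle uptake. They may attribute to processing only a difference between those ratios that uptake leaves unexplained.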